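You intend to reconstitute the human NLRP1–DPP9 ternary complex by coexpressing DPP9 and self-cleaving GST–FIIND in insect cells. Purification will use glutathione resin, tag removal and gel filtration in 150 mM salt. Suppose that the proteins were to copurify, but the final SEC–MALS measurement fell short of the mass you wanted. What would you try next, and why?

Model answer. Copurification records partial progress, and partial progress exaggerates the yield of any process with another hurdle ahead. In hot conditions, many mosquitoes carrying malaria cysts in the gut never acquire parasites in their salivary glands, so the later stage must be measured separately.

Here the later stage is insertion of a free UPA into DPP9. Assuming that it had occurred, I would blame the column for breaking a finished complex and waste time adjusting buffers.

More likely, little ternary complex ever formed. Autocleaved FIIND can remain tightly assembled, so improving cleavage would not free enough UPA. Its binary interaction with DPP9, with a Kd of 2–4 µM, permits copurification but fails on further dilution.

I would add a virus expressing SUMO fused directly to UPA at residue 1213. As laboratories' findings are inconsistent, I would test this explanation by repeating SEC–MALS beside the original preparation. Added UPA should produce a leading species of 250–265 kDa, while 190–200 kDa would indicate DPP9 dimer alone.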